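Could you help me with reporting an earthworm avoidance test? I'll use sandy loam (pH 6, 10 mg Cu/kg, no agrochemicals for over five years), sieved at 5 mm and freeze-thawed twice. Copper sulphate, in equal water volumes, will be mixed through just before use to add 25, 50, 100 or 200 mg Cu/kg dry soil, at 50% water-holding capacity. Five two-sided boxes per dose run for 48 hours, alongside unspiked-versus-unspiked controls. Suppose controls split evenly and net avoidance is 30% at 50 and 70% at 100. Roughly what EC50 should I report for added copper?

Net avoidance is the number of worms on the clean side minus the number on the treated side, divided by the total. Your 30% and 70% therefore mean 65% and 85% of worms chose clean soil, and the EC50 is where 75% do. Responses are usually interpolated against log dose, and 50% lies halfway between your two results, giving the geometric mean of 50 and 100.

Report a 48-hour avoidance EC50 of roughly 70 mg added Cu/kg dry soil, described as a nominal concentration in freshly spiked sandy loam. List the 10 mg/kg background separately, and take the final estimate and confidence interval from a fit to all four doses.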